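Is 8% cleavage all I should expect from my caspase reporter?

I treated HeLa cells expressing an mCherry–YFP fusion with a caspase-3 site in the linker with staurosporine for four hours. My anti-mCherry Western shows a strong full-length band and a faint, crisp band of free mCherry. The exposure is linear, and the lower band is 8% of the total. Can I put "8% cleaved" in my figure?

Best answer: Not yet, because half your reporter could be cut. Anti-mCherry blots can detect free mCherry so poorly that estimates run five or more times too low, even with crisp, linear bands.

Blot the same lysates with anti-GFP to detect YFP, and calculate product/(product + full-length) separately for each antibody. Disagreement reveals bias. Similar-sized fragments could be lost alike, so also measure FRET loss, scaled between uncleaved and fully cleaved controls.

Evidence for this bias is limited, so test your own setup. Meanwhile, write "8% of mCherry signal; actual cleavage may be much higher."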